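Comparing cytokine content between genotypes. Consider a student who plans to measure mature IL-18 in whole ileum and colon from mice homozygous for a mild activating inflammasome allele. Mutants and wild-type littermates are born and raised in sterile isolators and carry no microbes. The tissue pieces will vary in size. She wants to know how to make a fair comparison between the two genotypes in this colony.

Whole-intestine comparisons can miss a mild allele's activity in colonized mice, as happens with NLRC4 V341A. There, wild types already have a microbiota-dependent IL-18 baseline. This student's animals have no microbiota, so an ordinary littermate comparison is appropriate.

Match the mice for age and sex, weigh each piece, and measure mature IL-18 by immunoassay. Multiply concentration by extract volume and divide by tissue weight. Confirm cleavage on a blot with one mouse in each lane. Then compare the genotypes directly, stating the housing with the result.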